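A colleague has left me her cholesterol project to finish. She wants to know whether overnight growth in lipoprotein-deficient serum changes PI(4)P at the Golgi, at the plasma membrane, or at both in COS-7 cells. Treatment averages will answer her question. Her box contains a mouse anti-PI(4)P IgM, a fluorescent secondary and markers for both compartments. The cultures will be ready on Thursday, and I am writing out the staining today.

I will divide each condition between two sets of coverslips, one for digitonin and one for saponin. Such a split is needless when the stain is recombinant SNAP-P4C, which reveals surface, Golgi and endosomal pools together after warm aldehyde fixation and cold saponin. Her reagent is an antibody, though, and it largely misses one pool under either condition. The customary pair of protocols is right.

For the Golgi set, I will work at room temperature. I fix in 2% paraformaldehyde for 15 minutes, quench with 50 mM ammonium chloride, and permeabilize with 20 µM digitonin for 5 minutes. After rinsing, I block in serum, apply the primary, wash, and apply the secondary. Another wash, a brief post-fix and a rinse leave the coverslips ready to mount.

For the surface set, I fix in 4% paraformaldehyde with 0.2% glutaraldehyde for 15 minutes, quench, and transfer to ice. I block and permeabilize with serum and 0.5% saponin, then keep both antibody incubations and all washes cold. I start the post-fix on ice before letting anything warm up, then rinse and mount.

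Each set gets its matching marker and a control without primary. To check specificity in these cells, I will give spare coverslips 100 nM inhibitor for 30 minutes before fixation. PI4KIIIβ-IN-10 should reduce Golgi staining, and GSK-A1 should reduce surface staining.

Within each set, I will hold microscope settings constant, measure mean intensity inside the marker mask, subtract background, and express treated values relative to normal-serum controls. Repeating this on independent cultures gives her one fold change per compartment, which is what she asked for. Raw brightness cannot be compared across the two preparations, so I will plot them separately.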